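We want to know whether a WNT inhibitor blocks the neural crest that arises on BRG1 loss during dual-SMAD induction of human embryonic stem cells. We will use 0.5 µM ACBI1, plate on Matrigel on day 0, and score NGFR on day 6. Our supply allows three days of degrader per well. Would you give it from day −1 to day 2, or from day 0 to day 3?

The exposures are equally long, but only one is established before the cells receive their cue. When a regulator acts at the very outset of a response, extra treatment at the end cannot replace treatment missed at the beginning. Even fast degradation probably leaves a gap, though whether from surviving protein or from chromatin that changes later is unresolved.

A day 0 start gives essentially no extra crest, even with continued dosing. Your WNT inhibitor would have nothing to suppress, and similar counts with and without it could be mistaken for WNT independence.

Choose day −1 to day 2, which should match continuous treatment. Give the first dose in pluripotency medium 24 hours before plating, as shorter leads are untested. Use extra wells to confirm that BRG1 is depleted and OCT4 and NANOG are maintained, then redose on days 0 and 1. Don't economise by washing out on day 1, which costs more than half the crest.

Before adding the WNT inhibitor, check the window in your line in a few small wells. Move the start while holding the end fixed, then move the washout while holding the start at day −1.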